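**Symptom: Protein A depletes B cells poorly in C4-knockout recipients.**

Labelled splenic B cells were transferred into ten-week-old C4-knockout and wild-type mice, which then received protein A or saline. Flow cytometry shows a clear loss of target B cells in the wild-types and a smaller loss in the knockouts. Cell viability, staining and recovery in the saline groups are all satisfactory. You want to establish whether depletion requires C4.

Most people first run a total IgG ELISA and, if the strains match, attribute the difference to C4. That check is insufficient. Protein A acts through complexes with the recipient's IgG, and lifelong loss of an immune gene can alter antibody composition. At equal doses, different subclasses can support anything from no detectable depletion to the full effect. Your entire gap could therefore come from the antibody pool.

**Remedy:** Supply both strains with the same IgG and see whether the gap survives.

1. Cross genotype, protein A or saline, and added IgG or none, giving eight groups. If mice are limited, prioritise the four supplemented groups.
2. Pre-bleed for total IgG and subclasses.
3. Give every supplemented mouse, including saline controls, 1 mg of polyclonal human IgG from one batch intraperitoneally. Do not substitute a monoclonal, which can cause fatal reactions on challenge.
4. After 24 hours, transfer labelled cells from one donor pool, ideally with distinguishable target and non-target B cells. Challenge four hours later.
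5. Harvest at 72 hours and confirm serum IgG. Earlier counts can mistake slow deletion for incomplete deletion.
6. Within each genotype and IgG condition, calculate depletion as 1 − (treated target recovery / mean saline recovery). Report the genotype gap with a confidence interval, and verify that IgG alone causes no loss.

**Interpretation:** If the gap closes, C4 is not required when suitable IgG is available. If it persists, a direct role becomes more plausible. Check either reading in C3 knockouts and in wild-types acutely depleted of complement. Without supplemented groups, report only that depletion is lower in the knockout strain.

**Limits:** Rescue alone does not show that the knockout's antibodies were abnormal, so consult the pre-bleeds. The approach rests on small experiments, and added IgG may conceal a modest contribution. Repeat at a submaximal protein A dose if partial effects matter.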